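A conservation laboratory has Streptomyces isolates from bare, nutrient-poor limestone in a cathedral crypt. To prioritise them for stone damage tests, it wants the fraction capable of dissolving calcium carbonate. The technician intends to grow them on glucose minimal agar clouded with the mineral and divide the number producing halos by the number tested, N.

A halo requires both ability and a permissive medium. Suppose A isolates clear only without glucose, B only with it, and C either way. The planned screen yields (B + C)/N, missing A.

Among cave Streptomyces on minimal agar, A can include most dissolvers, although glucose aids clearing on dilute nutrient agar. Crypt isolates may differ, so measure A.

Spot everything on sugar-free minimal agar containing 2 g/l CaCO₃, and on identical agar plus 5 g/l glucose. After four weeks at 28°C, report (A + B + C)/N as a lower bound. A exceeding B suggests net suppression.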